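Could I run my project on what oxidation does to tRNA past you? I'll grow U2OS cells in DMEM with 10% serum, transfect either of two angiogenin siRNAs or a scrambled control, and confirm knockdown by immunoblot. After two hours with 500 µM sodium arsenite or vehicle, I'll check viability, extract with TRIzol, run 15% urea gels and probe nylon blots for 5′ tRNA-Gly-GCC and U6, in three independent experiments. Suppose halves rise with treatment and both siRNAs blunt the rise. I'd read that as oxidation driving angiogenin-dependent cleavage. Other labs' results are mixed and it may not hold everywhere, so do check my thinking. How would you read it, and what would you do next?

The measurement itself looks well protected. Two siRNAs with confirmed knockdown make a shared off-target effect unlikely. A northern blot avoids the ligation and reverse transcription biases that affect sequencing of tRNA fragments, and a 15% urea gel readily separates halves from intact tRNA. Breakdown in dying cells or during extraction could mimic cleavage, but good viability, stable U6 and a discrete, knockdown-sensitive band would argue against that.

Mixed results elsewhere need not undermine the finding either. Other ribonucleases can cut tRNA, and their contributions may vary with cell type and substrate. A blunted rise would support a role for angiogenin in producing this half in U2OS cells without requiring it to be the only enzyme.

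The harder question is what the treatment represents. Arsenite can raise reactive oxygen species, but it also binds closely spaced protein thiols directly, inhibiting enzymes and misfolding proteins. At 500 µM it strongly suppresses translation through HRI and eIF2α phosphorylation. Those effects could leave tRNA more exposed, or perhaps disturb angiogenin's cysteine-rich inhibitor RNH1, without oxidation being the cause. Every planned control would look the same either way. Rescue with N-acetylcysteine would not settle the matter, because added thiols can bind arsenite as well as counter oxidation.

What, then, would tie cleavage to oxidation? Simply swapping in peroxide would not, since oxidants differ in where they act and how long they last, and a blank blot could wrongly suggest that oxidation does nothing. The direct test is whether the halves disappear when oxidation is prevented. N-acetylcysteine is still informative in one direction, because cleavage that persists despite it would weigh against oxidation, though without excluding every redox mechanism. Loss of cleavage becomes convincing if a non-thiol antioxidant does the same.

For now, the result would show arsenite-induced cleavage that depends at least partly on angiogenin. Next, repeat the two-hour knockdown comparison with two changes. Run menadione, which continually generates oxidants inside the cell, beside arsenite, titrating around 100 µM against viability. Then test each treatment with 5 mM N-acetylcysteine and, separately, a non-thiol antioxidant, since menadione also reacts with thiols. Credit oxidation only where both suppress the halves. Because other labs' results are mixed, the answer may not be the same everywhere and needs checking in your own cells.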